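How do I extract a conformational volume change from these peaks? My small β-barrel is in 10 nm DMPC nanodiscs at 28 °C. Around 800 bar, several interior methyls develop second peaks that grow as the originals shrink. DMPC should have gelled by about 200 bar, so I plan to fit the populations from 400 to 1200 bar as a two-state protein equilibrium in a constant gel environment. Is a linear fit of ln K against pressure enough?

That fit could credit the protein with a volume change that largely belongs to the lipids. Your 200 bar figure applies without protein. One small barrel can hold off gelation for another 600–650 bar, as though the lipid melted 10 °C lower.

Estimate the midpoint as 60 bar/°C × (T − 25 °C) plus that offset. At 28 °C you get about 800 bar, just where your new peaks appear. Gelation itself can give interior methyls a second, slowly exchanging state.

Before fitting, collect proton spectra of loaded and empty discs at 100 bar intervals, waiting 15 minutes each time. Look for a sigmoidal drop in acyl-chain intensity. It should move to higher pressure on warming and vanish with a low-melting unsaturated analog. This check matters because the offset is known from only one system.

If your methyl populations track the loaded-disc drop, report an apparent volume for the coupled protein and lipid change. Even above it, avoid assuming uniform gel, because simulations suggest two shells of disordered lipid persist around the protein.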